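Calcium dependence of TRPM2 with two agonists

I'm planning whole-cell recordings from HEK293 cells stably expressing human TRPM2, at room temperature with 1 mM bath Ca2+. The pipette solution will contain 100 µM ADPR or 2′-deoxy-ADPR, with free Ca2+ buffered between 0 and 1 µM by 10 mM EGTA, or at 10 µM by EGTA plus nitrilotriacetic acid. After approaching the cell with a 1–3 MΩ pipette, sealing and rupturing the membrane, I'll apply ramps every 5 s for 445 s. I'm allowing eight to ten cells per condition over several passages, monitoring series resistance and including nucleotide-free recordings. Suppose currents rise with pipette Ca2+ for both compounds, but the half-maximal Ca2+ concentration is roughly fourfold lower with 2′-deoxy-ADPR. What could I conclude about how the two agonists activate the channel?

You could conclude that both agonists work together with intracellular Ca2+, and that at 100 µM, 2′-deoxy-ADPR needs roughly fourfold less pipette Ca2+ for half-maximal activation. It should therefore recruit a larger fraction of its maximal current at modest Ca2+ levels.

TRPM2 opening depends on both nucleotide and Ca2+ binding, so a nucleotide that better stabilizes the open state can lower the Ca2+ requirement. The shift could reflect either tighter Ca2+ binding or more effective coupling to opening, and these curves do not separate the two.

Ca2+ entering through TRPM2 can reach its nearby activating sites before EGTA captures it, so the half-maximal values are apparent sensitivities. If that influx overwhelmed your control of activation, however, currents would barely depend on pipette Ca2+, whereas yours rise with it for both agonists under the same bath and buffering conditions. Your nucleotide-free recordings check for currents evoked by Ca2+ alone, and monitoring series resistance guards against clamp errors distorting the curves.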